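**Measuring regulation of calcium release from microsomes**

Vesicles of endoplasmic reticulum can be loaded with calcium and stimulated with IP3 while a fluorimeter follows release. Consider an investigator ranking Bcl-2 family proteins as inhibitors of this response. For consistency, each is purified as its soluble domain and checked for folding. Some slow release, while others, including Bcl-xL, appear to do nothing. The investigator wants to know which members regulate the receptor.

Identical truncations do not make a fair comparison, because relatives differ in their dependence on the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without it, whereas Bcl-xL can lose its effect. A ranking of soluble domains may therefore reflect which proteins tolerate shortening. The anchor might concentrate a protein at the membrane, orient it or contact the channel, but the mechanism is unknown.

The comparison should start with full-length proteins. Confirm each tail by intact mass or isoelectric focusing, since clipping during production can escape ordinary electrophoresis. Then establish activity in an independent membrane system. For Bcl-xL, add about 8–500 nM to dye-loaded liposomes with 100 nM Bax and 20 nM Bim, and express leakage relative to a sample without Bcl-xL. Intact protein protects at nanomolar concentrations, while a well-folded, more heat-stable truncation may require micromolar amounts.

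Finally, repeat the microsome measurement at submaximal IP3 with vehicle and matched doses of both forms. Evidence on channel regulation is sparse, so retain a truncation only where it reproduces full-length activity.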